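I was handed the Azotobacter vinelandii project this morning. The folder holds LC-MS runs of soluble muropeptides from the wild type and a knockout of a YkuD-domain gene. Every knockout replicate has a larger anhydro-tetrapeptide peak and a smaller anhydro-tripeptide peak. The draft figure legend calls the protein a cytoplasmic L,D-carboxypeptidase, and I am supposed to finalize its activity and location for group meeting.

The peaks look like substrate and product, but where did they come from? They were cut out of the wall. If this protein is a periplasmic L,D-transpeptidase, the knockout wall would have fewer tripeptides to release, and I could see the same shift in every replicate. Boiling also mixed the compartments.

I can look for UDP-MurNAc-tetrapeptide today. Without cytoplasmic trimming, Mpl should use the untrimmed peptide, so that precursor should climb while UDP-MurNAc-pentapeptide drops. Its absence would be less decisive, since this organism's Mpl might reject tetrapeptides.

So I also need muramidase digests of sacculi. Losing 3-3 links, tripeptides and glycine-exchanged stems would point me to a transpeptidase.

Then I will remove ampG from both strains and compare cells and supernatants. With import blocked, a cytoplasmic enzyme should stop affecting anhydro-tetrapeptide.

These patterns rest on a single species, so I want localization and a purified-protein assay eventually. For now, my legend will say that the gene affects the tetrapeptide-to-tripeptide balance of turnover products, with reaction and compartment still open.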